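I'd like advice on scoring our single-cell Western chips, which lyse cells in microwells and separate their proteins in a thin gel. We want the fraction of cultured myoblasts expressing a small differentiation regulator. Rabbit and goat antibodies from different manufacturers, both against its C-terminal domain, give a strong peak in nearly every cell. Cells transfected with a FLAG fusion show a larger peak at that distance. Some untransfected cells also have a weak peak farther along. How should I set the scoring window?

Identify both peaks before setting it, since one implies nearly universal expression and the other a subpopulation. Different hosts and manufacturers do not make antibodies independent when their immunogens overlap, and both may detect the same abundant stranger. Meanwhile, FLAG can hold your fusion back more than its size warrants. The weak peak that travels farther could be the native regulator.

I would proceed in this order.

1. Prepare knockout or knockdown myoblasts and verify the depletion independently of these antibodies. Harvest them and parental cells at a stage when the mRNA is normally plentiful.
2. Run both populations under matched conditions, using your two antibodies and another that binds outside the C-terminal domain. Compare each peak separately, normalized to a loading protein. This comparison matters most.
3. Run untagged, FLAG-fusion and empty-vector transfectants, staining for the regulator itself. Use a conventional gel too if the chip resolves the positions poorly.

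Centre your window on the peak that drops after depletion with every antibody and travels with the untagged regulator. If neither does, you cannot yet report a percentage of positive cells.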